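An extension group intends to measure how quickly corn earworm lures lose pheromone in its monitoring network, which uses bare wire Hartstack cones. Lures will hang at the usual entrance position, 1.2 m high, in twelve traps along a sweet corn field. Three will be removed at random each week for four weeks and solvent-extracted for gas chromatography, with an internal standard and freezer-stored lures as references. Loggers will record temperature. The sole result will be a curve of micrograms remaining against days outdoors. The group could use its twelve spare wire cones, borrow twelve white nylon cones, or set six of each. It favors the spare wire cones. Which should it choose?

Pheromone loss from a lure depends mainly on its temperature, the air moving past it and its exposure to light. The trap influences all three, so the curve will describe the housing in which the lures were aged. The network uses bare wire Hartstack cones, and the spare wire cones, with lures at the usual position and height, reproduce that exposure.

Sunlit metal might warm a lure, and open mesh might admit light that degrades the aldehydes. Those effects also act on lures in service, however, so they belong in the measurement. White nylon could alter shade and airflow, giving a clean curve for a trap the network does not use. Six of each would leave only one or two lures per trap type at each sampling, weakening the relevant curve for the sake of a comparison that nobody needs.

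A technically sound assay could still mislead if micrograms remaining were taken as emission rate or attractiveness, since pheromone can disappear by degradation as well as evaporation. Here the sole result is the amount remaining, which extraction and gas chromatography measure directly. Differences in how well the two trap types catch moths are irrelevant for the same reason.

The remaining concerns are provided for. Random removal keeps position along the field from being systematically confused with age. The internal standard corrects for handling and injection variation, and the freezer-stored lures supply the starting load. Four weeks represent only one spell of weather, but the loggers will document the temperatures to which the curve applies, and no choice of cone would remove that limit. Three lures on each of four dates use exactly the twelve traps, giving modest but reasonable replication for a descriptive curve.

The group should use its twelve spare wire cones and run the study as planned.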